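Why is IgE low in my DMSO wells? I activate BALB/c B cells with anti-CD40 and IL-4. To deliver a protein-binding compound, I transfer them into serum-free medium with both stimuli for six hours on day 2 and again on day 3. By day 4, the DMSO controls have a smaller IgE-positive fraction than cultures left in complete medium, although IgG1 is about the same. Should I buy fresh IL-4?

**Best answer:** The likelier cause is that removing FBS also removes its glucocorticoids, which fresh IL-4 would not replace. They support IgE switching, and two six-hour gaps are enough to reduce it while leaving IgG1 almost untouched.

Put about 100 ng/mL corticosterone or dexamethasone into the serum-free medium on both days, equally for compound and DMSO wells. Neither adds protein. Keep the stimuli present, then wash and return the cells to complete medium. Check IgE against continuous-serum wells given matching washes and solvent, and reduce the dose if it overshoots.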